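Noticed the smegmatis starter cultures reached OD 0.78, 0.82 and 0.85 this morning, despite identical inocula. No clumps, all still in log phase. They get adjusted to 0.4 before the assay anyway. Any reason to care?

No, that's normal variation. Those readings are within about 5% of their mean, which ordinary pipetting and aeration differences easily explain. With smegmatis doubling roughly every three hours, the whole spread amounts to about 20 minutes of growth.

They're all in log phase and free of clumps, so adjust them to 0.4 and carry on with the assay.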